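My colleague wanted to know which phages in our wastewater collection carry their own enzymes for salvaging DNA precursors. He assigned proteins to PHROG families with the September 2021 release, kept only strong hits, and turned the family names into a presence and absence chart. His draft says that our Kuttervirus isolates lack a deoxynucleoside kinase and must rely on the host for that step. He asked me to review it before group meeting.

Each entry in this chart comes from a name inherited from a protein family, so a misnamed family creates false absences however strict the cutoff. Here he should examine phrog_800, labelled "terminase small subunit". Kuttervirus already has its terminase pair elsewhere, while this gene has nucleotide metabolism neighbors and its product matches deoxynucleoside kinase structures.

He should check the duplication, neighbors and pdb70 matches in our isolates. If they agree, he should score a putative kinase as present, document the override and withdraw the claim of host dependence. Its activity remains untested.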